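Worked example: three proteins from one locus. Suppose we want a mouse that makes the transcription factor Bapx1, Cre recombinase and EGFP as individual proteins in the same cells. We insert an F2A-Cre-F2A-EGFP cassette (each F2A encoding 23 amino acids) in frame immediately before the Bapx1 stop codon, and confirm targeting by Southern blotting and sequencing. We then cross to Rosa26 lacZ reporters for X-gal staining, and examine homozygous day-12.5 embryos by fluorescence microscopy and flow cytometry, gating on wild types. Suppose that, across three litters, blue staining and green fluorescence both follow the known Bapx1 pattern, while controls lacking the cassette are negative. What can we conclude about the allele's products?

F2A separates proteins by making the ribosome skip a peptide bond between its final glycine and proline. When skipping fails, translation can continue and produce a fusion. Efficiency depends on the neighbouring sequence, and short F2A peptides can leave a substantial fraction joined.

Would our assays notice that? EGFP fluoresces in fusions, and Cre often remains active in them. A little active Cre is also enough to switch on lacZ permanently. Even a Bapx1-Cre-EGFP polyprotein could therefore give both signals in the expected tissues. Southern blotting and sequencing verify only the DNA.

We can conclude that the allele produces Cre activity and fluorescent EGFP in the Bapx1 pattern, but we have not shown that the three proteins are separate, or that Bapx1 functions normally.

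To establish separation, we should immunoblot expressing tissue for all three, alongside wild-type tissue. Free EGFP should run near 27 kDa and Cre with its F2A tail at roughly 41 kDa. Larger bands recognised by two or three antibodies would reveal fusions and indicate their share.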